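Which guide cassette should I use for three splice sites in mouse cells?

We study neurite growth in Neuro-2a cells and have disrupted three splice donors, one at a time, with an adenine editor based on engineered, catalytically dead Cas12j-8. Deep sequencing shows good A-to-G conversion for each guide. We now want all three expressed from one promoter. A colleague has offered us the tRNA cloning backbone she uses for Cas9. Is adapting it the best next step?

Try something simpler first. Join your validated repeat-spacer units directly, one after another, between U6 and its terminator, with no tRNAs or ribozymes.

The argument for her backbone is that inactivating RuvC also stops Cas12j from processing arrays in vitro. That turns out to be a poor guide to editing in cells. Engineered dead Cas12j-8 editors can use bare three-guide arrays in HEK293T cells at roughly single-guide efficiency. Two tRNAs would cost about 140 extra bases for help you may never need.

Nobody knows how those guides become functional, and the evidence does not extend to mouse cells, so check in Neuro-2a:

1. Transfect replicate wells with the array, each single guide, or the three single-guide plasmids pooled.
2. Give every well the same amount of editor and the same total guide DNA.
3. At each splice donor, divide array editing by pool editing at the same adenine.

If the ratios are indistinguishable from one, use the array. If they are clearly lower, experiment with spacer order, a final repeat or a 3′ ribozyme, and then borrow her backbone if necessary.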